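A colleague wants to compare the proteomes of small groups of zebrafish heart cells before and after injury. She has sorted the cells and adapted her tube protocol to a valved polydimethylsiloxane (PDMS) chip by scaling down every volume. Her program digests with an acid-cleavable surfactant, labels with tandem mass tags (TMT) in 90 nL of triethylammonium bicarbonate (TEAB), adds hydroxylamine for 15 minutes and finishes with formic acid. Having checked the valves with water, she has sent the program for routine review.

The essential correction is to quench with Tris. Inside PDMS, hydroxylamine followed by formic acid can darken channels and form bubbles that displace sample or obstruct flow. A water test cannot reveal this. Carbon dioxide from TEAB would be the natural suspect, but Tris avoids the problem with TEAB still present, so change the quencher before touching buffer or pressure.

The revised run should go as follows.

1. Coat the channels with 0.01% dodecyl maltoside for an hour, rinse and dry. Avoid albumin, which competes for the tag.
2. Digest without protease inhibitors, since they hinder cleavage.
3. Label for an hour with TMT freshly prepared in 10% acetonitrile and 100 mM TEAB. Neat acetonitrile escapes through PDMS.
4. Add 30 nL of 200 mM Tris, pH 8, to reach 50 mM. The addition equals current volume × target / (stock − target), here 90 × 50 / 150.
5. Shake for a full hour. Her 15 minutes is too short when mixing alone can take about 20.
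6. Add 120 nL of 10% formic acid to reach 5%, having confirmed that the chambers hold 240 nL. Incubate for 55 minutes at 40 °C to cleave the surfactant.
7. Pool the samples and desalt them on C18.

Before using cells, she should photograph each stage of a blank run with the real reagents. The chambers should stay clear after acid. If they do not, she should omit the quencher and TEAB one at a time. This matters because the incompatibility rests on visual observations from a single platform.

The Tris conditions may not be optimal, so she should also add unlabeled peptide to a quenched test reaction and raise the time or concentration if it becomes tagged. Finally, she should search with TMT as a variable modification and count fully labeled matches separately.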